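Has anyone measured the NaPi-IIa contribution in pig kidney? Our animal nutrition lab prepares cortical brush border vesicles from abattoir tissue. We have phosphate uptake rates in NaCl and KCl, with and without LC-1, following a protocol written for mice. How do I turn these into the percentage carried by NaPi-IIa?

Your protocol comes from mice, where NaPi-IIb/c contributes almost nothing. LC-1 blocks those transporters too, which inflates human NaPi-IIa estimates by roughly 20–40 percentage points. Pigs need their own check.

Run vehicle, the NaPi-IIa-selective inhibitor BAY-767 and LC-1 side by side, calling their NaCl-minus-KCl rates V, S and P, respectively. The NaPi-IIa percentage is 100 × (V − S)/V, NaPi-IIb/c is 100 × (S − P)/V, and non-SLC34 transport is 100 × P/V. Potency and selectivity may differ in pigs, so titrate both compounds and test them on the three expressed pig transporters.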